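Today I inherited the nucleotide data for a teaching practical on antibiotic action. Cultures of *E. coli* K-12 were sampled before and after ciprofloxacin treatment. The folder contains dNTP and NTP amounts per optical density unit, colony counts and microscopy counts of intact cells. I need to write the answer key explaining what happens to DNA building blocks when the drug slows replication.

These pools reflect production minus consumption and breakdown. Ciprofloxacin targets topoisomerases, so with ribonucleotide reductase still running, I expect leftover dNTPs, perhaps pyrimidines. The literature is uneven, so I must check all four.

I can't trust amounts per optical density, because emptied dead cells would dilute them. I'll see whether summed NTPs stay proportional to intact cell counts. If they do, I'll compare dNTP/ΣNTP before and after treatment. If they don't, I'll compare dNTPs per intact cell, since climbing NTPs could also fool me into teaching that supply had failed.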